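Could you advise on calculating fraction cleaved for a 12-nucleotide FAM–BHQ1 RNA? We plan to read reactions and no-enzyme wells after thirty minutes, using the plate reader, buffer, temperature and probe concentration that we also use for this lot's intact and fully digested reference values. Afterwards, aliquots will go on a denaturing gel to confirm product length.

Stray RNase in the buffer is the usual fear, but your no-enzyme wells will reveal it. More interesting is the pairing of a calibration with a second technique. Calibrations mislead when applied to cases unlike their source, as when helix predictors that score well on mixed proteins disappoint within one family. With your probe, denaturing electrophoresis can remove most BHQ1 quenching, probably chemically, so correcting bands with solution values understates cleavage.

That requires taking intensities from the gel, however. Yours all come from solution, before electrophoresis, under the reference conditions.

Use ordinary interpolation. Subtract the intact reference from each reaction's reading, then divide by the difference between the digested and intact references. Report that fraction, and read product length from the gel as planned.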